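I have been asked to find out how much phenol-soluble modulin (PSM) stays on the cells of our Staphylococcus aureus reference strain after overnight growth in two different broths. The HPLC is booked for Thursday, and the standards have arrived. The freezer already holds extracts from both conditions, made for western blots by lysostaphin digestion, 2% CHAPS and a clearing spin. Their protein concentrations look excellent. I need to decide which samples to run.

Those frozen extracts would probably make me underreport PSM. Despite all their protein, cleared lysates recover less PSM than washes of intact cells, perhaps because released proteins or lipids carry the peptides into the pellet. I will grow fresh cultures, pellet 5 ml of each, vortex the unbroken cells for 10 minutes in 300 µl of 6 M guanidine hydrochloride, and spin at 20,000g for 5 minutes. That supernatant gets prepared for HPLC. Evidence for the loss is narrow, so I will check its size on a split pellet. I will not label any lysate "total PSM".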